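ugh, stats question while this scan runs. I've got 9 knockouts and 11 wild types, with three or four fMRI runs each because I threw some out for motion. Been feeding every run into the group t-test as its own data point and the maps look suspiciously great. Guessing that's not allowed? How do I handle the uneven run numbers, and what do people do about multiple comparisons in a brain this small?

Right, runs from one mouse aren't independent, so your significance is inflated. Your sample is 9 versus 11.

Combine each mouse's runs into one effect-size map with a fixed-effects model, then compare those 20 maps. Three versus four runs is no problem. Simple averaging works, or FSL's FLAME or AFNI's 3dMEMA will account for differing precision. Check that motion and exclusions don't differ by genotype.

Small brains still need correction. I'd use FSL randomise with 5,000 permutations, TFCE and a brain mask, at family-wise corrected p < 0.05. If you scaled the voxels tenfold, check that smoothing matches.

A few atlas regions with Holm correction will give more power, provided you choose them independently of the maps you've already seen. If nothing survives, report effect sizes with confidence intervals.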